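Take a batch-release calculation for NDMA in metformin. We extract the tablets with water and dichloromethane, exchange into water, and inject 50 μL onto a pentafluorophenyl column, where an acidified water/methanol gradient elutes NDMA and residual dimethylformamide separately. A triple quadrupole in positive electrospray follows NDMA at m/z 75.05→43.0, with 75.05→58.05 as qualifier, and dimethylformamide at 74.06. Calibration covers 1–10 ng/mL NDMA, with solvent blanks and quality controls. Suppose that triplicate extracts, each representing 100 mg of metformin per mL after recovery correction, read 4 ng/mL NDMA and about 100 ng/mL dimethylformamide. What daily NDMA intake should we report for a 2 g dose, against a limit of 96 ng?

Let's follow an NDMA molecule from the tablet to the detector. It dissolves in water, partitions into dichloromethane, and then has to survive the exchange back into water. It is fairly volatile, so this is where we could lose it. To turn a pass into a failure, the true concentration would have to exceed 4.8 ng/mL, meaning that about a sixth had gone missing without being accounted for. Our figures are already corrected for recovery, so we have no reason to add that loss again.

Could our molecule have been born during extraction? Residual dimethylamine and excipient nitrite can meet once the tablet dissolves, and solvent blanks would not reveal their reaction. The yield depends on precursor levels, acidity and waiting time, and nothing here indicates a substantial contribution. It would also raise our reading, so it could not make a failing batch pass.

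Next, our molecule reaches the column alongside roughly 25 times as much dimethylformamide. About 4% of that dimethylformamide carries a heavy isotope and appears at nominal m/z 75, which a triple quadrupole cannot distinguish from protonated NDMA by precursor mass. That is roughly 4 ng/mL of potential interferent, enough to take seriously if the compounds arrived together, although only part would yield the monitored fragments. But our gradient separates them, and the heavy isotopologues travel with ordinary dimethylformamide. They therefore fall outside the NDMA integration window, and the qualifier transition gives us a further identity check. What we integrate is NDMA, comfortably within the calibration range.

We can therefore divide 4 ng/mL by 100 mg/mL to get 0.04 ng per mg of metformin, or 0.04 ppm. Multiplying by 2,000 mg, we report 80 ng of NDMA per day. That is about 83% of the 96 ng limit, so the batch meets it, with no subtraction for dimethylformamide.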